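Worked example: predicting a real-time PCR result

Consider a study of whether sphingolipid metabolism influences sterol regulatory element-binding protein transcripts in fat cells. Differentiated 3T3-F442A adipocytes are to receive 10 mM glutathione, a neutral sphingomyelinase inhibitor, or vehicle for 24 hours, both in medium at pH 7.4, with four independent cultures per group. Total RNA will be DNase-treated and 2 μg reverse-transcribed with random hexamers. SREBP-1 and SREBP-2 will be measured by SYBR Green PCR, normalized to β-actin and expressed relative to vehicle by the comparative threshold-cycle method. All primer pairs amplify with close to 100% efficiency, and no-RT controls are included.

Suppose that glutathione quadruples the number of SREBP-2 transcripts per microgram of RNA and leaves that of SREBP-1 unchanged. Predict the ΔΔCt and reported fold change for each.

With efficiencies close to 100%, each doubling of starting template brings the threshold forward by one cycle. You are putting the same mass of RNA into each reverse transcription, so four times as many SREBP-2 transcripts per microgram should lower its Ct by two cycles, while the SREBP-1 Ct stays where it was.

The remaining assumption is that β-actin per microgram holds steady. If glutathione halved it, you would report eightfold for SREBP-2 and a spurious twofold for SREBP-1. To erase the SREBP-2 increase, β-actin would itself have to quadruple. Actin expression does fall substantially during adipocyte differentiation, but both of your groups are already differentiated, and the treatment lasts only 24 hours. The matched pH also removes the acidification that 10 mM glutathione could otherwise cause. Nothing here points to a large shift, and a drift of 20% would move the result by only about a third of a cycle. Your equal RNA inputs also let you see this directly, since raw β-actin Ct values should be similar between groups.

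Genomic DNA could compress the apparent increase by contributing equally to both groups, but it would have to rival the cDNA signal. DNase treatment makes that unlikely, and your no-RT controls would reveal it.

Taking ΔCt as target minus β-actin, and ΔΔCt as glutathione minus vehicle, you should expect a ΔΔCt of about −2 for SREBP-2. The fold change is 2 raised to the power of −ΔΔCt, so you would report a fourfold increase. For SREBP-1, expect a ΔΔCt of about 0 and a fold change of 1, meaning no change.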